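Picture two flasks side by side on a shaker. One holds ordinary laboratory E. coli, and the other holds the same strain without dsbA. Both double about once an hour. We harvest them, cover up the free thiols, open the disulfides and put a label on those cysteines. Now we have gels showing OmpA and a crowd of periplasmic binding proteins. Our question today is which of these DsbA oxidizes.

You would expect every substrate to lose its label in the mutant. But OmpA oxidizes anyway, probably through air, with a half-time near five minutes. Against an hour's doubling, that leaves only about a tenth reduced. Shaking the flasks equally cannot fix that. So keep your flasks, but also start both strains thinly in screw-cap tubes, completely full and tightly closed. Compare tube with tube and flask with flask. Hidden substrates should emerge as oxygen runs short. Replication of this effect is limited, so check that mutant OmpA fades much further in the tubes.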